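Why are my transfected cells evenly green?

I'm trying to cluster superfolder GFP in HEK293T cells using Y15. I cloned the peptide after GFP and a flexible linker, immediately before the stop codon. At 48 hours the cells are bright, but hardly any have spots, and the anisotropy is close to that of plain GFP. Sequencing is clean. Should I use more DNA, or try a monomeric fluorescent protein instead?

Clustered fluorophores pass energy to one another, which lowers anisotropy even when the clusters are too small to see. Your nearly unchanged value therefore points to poor assembly, and the likeliest reason is that Y15 sits at the extreme C-terminus.

Fix that first. More DNA leaves the layout as it is, and your cells are already bright. A monomeric cargo would make spots less likely, because they appear to rely on the cargo's own oligomerization to link fibrils together.

1. Build start, Y15, short glycine linker, GFP, stop. If the tag has to come after GFP, build start, GFP, linker, Y15, HA, stop. Use the entire fifteen-residue tag.
2. Transfect these alongside your current plasmid, plain GFP and a control whose tag has a central proline to break the β-strand. Match expression. This check is worthwhile because the HA fix has little evidence behind it and no known mechanism. Other tails might not work.
3. Measure untransfected cells and subtract their signal from each polarization channel.
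4. Work out r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥). Here I∥ and I⊥ are the parallel and perpendicular intensities, and G compensates for detector bias. Look for r to fall to about half the control value.
5. Inspect the images with those numbers in hand. Superfolder GFP should give mostly nuclear spots, so add a nuclear export signal if you need cytosolic ones. Even fluorescence with low r suggests tiny clusters, which is what you should expect from a monomeric cargo.
6. Verify by centrifuging lysates. A large share of a working fusion should be in the pellet, while the controls stay mainly in the supernatant.

For stronger granules, use tagged tetrameric Azami-Green as a scaffold and co-express your tagged monomers with it. Bear in mind that the products are solid-like, so they won't serve as liquid condensate models or reversible reporters.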